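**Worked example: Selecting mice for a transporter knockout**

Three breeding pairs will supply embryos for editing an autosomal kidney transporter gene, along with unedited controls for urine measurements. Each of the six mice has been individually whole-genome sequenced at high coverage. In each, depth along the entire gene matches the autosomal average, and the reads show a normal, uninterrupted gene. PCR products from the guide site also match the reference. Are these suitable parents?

They are suitable. A normal guide-site sequence is ambiguous when it is the only evidence, because a chromosome missing a primer site goes unread and its carrier appears wild type. Such a carrier would have about half the usual genomic depth over the deleted stretch. These six mice have full depth and normal sequence throughout, measured in the parents themselves, so two intact copies are already established.

Further screening would add nothing. Collect and edit the embryos, breed the resulting allele, and compare confirmed knockouts with their wild-type littermates.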